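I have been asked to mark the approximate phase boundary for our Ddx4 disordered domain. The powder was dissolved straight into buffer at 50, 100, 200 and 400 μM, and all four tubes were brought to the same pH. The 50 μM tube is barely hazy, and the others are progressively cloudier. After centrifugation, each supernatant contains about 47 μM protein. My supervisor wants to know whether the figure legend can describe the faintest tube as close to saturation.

When would faintness mislead me? A sticky domain dissolved at high concentration can stall as tiny, nonfusing droplets that scatter weakly, so a tube far above saturation looks nearly clear and clouds on dilution.

Here, though, the supernatants give me the boundary independently. They agree on about 47 μM whatever the loading, and my faint tube holds only 3 μM more than that. It is faint because little protein has condensed. I will call it close to saturation and mark the boundary at about 47 μM for this buffer and temperature.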